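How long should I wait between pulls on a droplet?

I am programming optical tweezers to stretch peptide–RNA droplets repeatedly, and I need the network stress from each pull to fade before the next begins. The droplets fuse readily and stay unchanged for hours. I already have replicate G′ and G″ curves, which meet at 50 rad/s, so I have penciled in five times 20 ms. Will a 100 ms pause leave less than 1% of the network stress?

Five relaxation times will do that, but they must be the network's times, and 20 ms may belong to something faster. When a conformational mode has more than roughly a quarter of the network mode's viscosity, the inverse crossover lies nearer the conformational time. Your pause could be over ten times too brief.

Fit your existing curves simultaneously to two Maxwell modes:

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²]

G″ = Σ ηᵢω/[1 + (ωτᵢ)²]

Use the same nonnegative viscosities ηᵢ and times τᵢ in both, with ω in rad/s, and minimize logarithmic residuals. Keep the second mode if the residuals and an information criterion support it. Call the longer time τ₁, check that your sweep includes 1/τ₁, and bootstrap the replicates.

At fixed deformation, slow-mode stress decays as exp(−t/τ₁), so wait at least 5τ₁, using the upper end of its uncertainty interval. If τ₁ were 300 ms, you would need 1.5 s. Droplet shape recovery also depends on surface tension, so confirm that the force returns to baseline between pulls.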